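Dear Student,

Anyone moving DNA between bacteria would suppose that more donor cells mean more edited recipients. With ordinary non-replicating vectors, though, nothing tells donors that a recipient has already mated. Repeated encounters can kill it, and the yield drops.

Chemists labelling ketones in natural organic matter also lose product by adding too much reagent, for reasons still unknown. An overdosed sample gives a spectrum much like an underdosed one. In both cases, a meagre result does not reveal which side of the optimum you are on.

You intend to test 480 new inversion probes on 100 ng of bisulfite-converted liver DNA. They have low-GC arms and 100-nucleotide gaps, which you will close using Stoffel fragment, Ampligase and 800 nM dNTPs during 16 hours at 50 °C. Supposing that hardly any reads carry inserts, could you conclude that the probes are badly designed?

You would be judging a material at a single dose of what drives its reaction, and an overdose can make good material look inert. Read dNTPs for donors or labelling reagent, and filled circles for their products. Empty and chimeric circles could crowd out yours, prompting a needless redesign. Why is unsettled, and we have no specific block to install, as one can against repeat mating.

So that result alone would not condemn the probes. This chemistry can give fewer inserts with more dNTP, despite what Km predicts, although the evidence across labs is mixed. Check by running 5 and 50 nM beside your 800 nM, with the same incubation. Pick conditions on insert fraction and number of targets covered, and only then judge individual probes, allowing that an unbalanced panel may be just half usable.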